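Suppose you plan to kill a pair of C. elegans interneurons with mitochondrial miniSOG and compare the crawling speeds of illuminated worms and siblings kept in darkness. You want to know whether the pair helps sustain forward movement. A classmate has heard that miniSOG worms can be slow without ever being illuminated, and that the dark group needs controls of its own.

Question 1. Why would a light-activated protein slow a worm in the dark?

Answer: The cause is unknown. Chronic neuron dysfunction, stray light, the array or its marker, and strain background are all candidates. Worms with membrane-targeted miniSOG in touch neurons can crawl poorly in the dark, though the evidence is one strain and labs get different results. Assume neither health nor impairment for your mitochondrial interneuron line.

Question 2. Why would equal speeds in lit and dark siblings fail to show that the pair is dispensable?

Answer: Both groups carry the transgene, so both could be impaired. Killing neurons that already contribute little would change little.

Question 3. What should you do without knowing the cause?

Answer: Track dark carriers, transgene-free siblings and wild type together, using undisturbed young adult hermaphrodites on food. This detects an impaired control whatever the cause, and only wild type exposes a background effect. A usable line gives three matching speeds, in which case you ablate, with illuminated noncarriers to control for light. If dark carriers trail either reference, test the pair with another line or acute silencing.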